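Dear student,

A clear band on a gel can come from the very reactor sample in which chromatography finds almost no peptide. The bacteria probably release it inside vesicles, which the gel's detergent opens and acid extraction doesn't. Pure peptide added as a control behaves beautifully throughout.

Cellulose analysts have a related problem. An hour in acid is enough for their fine powders, but leaves certain coarse ones partly intact, probably because it soaks in slowly, and so glucose is underestimated. In each case the method earns its trust on easy material.

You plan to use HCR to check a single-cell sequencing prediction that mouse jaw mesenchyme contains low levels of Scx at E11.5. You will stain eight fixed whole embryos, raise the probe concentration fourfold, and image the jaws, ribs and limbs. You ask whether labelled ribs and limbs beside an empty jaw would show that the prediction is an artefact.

You would be letting success in one material certify failure in another, when a reagent may enter the two quite differently. Your ribs and limbs are the fine powders, and your jaw is the coarse one. Whole mounts give exactly this pattern even though jaw Scx is present, probably because the probes have poor access. You would discard a correct prediction.

Neither the extra probe nor those bright tissues can validate the negative, so decide whether expression has begun on fresh-frozen sections. Unlike the chemists, you must open your sample without losing its geography. Freeze unfixed heads on dry ice, section the whole jaw at 12–20 µm, and only then fix, for about 15 minutes. Look for signal above adjacent no-probe sections in several embryos.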